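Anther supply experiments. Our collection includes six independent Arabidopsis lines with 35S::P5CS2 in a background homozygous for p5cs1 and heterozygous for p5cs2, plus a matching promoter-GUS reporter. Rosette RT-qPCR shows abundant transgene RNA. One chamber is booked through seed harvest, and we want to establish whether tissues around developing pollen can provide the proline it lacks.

A rosette that expresses 35S-driven P5CS strongly can go on to make flowers with no more proline than the mutant, apparently because the transgene is silenced. Protecting such plants from salt tilts the test toward no rescue, and removing silenced lines could cost all six.

1. Assign wild type, untransformed mutant and every transgenic line to both salt and plain water. Salt induces native P5CS1 and alters proline metabolism, so transgenics must be judged against mutants treated alike.
2. Dissolve 5.84 g NaCl per liter to make 100 mM. Water the salt groups with it twice weekly from flowering onset to the end, however good the rosette data look. This can lift floral proline to about the unstressed wild-type level. Skip it only where floral expression and proline are known to stay high.
3. Quantify free proline in at least three inflorescence samples per group. Salted transgenics should be clearly above salted mutants and near unstressed wild type. If they are not, record any failed rescue as uninformative. The treatment comes from one group, its mechanism is unsettled, and it should not be assumed to work on other transgenes.
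4. Where possible, assay stage 9–10 anthers and pollen separately, because proline in the flower need not enter the grains.
5. Examine salted wild-type pollen and cut the concentration if it is abnormal, since salt injury would confuse the scoring.
6. Stain the GUS reporter under both regimes to confirm that salt has not moved promoter activity to other tissues.
7. Count aberrant grains only in flowers that developed during treatment. Expect nearly half without rescue and almost none with full rescue.
8. Pollinate wild-type pistils and genotype the progeny, because normal-looking grains may be infertile. Full rescue raises p5cs2 transmission from almost zero to half.
9. Run a pollen-specific driver as a positive control, and a tapetum driver before generalizing. Tapetal expression can give partial rescue where 35S gives none.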